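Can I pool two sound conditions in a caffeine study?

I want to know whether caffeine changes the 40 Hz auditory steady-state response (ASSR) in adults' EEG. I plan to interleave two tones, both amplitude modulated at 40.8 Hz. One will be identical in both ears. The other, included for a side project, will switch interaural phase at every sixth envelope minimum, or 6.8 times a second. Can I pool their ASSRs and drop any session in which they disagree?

Pooling assumes that equal envelopes give equal measured responses, and at these rates that assumption fails. With a 500 Hz carrier and ±90° switches, the right-mastoid ASSR in mostly older listeners averages larger during switching. Your setup may shift it differently, but your rule risks dropping good sessions.

Switching evokes its own response, whose sixth harmonic frequency is 6 × 6.8 = 40.8 Hz. My own suspicion is that this harmonic adds to the envelope response. Longer epochs cannot separate components at the same frequency.

If you only wanted a quality check, I would suggest modulating at 81.6 Hz, where the conditions show no detectable difference. Your question is about 40 Hz, however, so you need to stay there.

In a pilot, compare conditions at 40.8 Hz and at the adjacent harmonics, 34.0 and 47.6 Hz. Then compare noise in nearby bins that are not multiples of 6.8 Hz, along with artifact rejection rates. Screen sessions on those last two measures, and estimate the caffeine effect only from trials with identical sound in both ears.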